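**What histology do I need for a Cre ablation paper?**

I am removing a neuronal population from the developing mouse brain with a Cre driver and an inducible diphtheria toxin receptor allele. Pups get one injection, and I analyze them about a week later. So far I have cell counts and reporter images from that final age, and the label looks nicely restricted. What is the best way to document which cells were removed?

**Best answer:** Add reporter images from the age at injection, covering every region you count. Your present images may understate the lesion, because a cell can remain recombined while its fluorescence becomes undetectable. Killing takes little receptor, so put even barely visible populations on your list of candidates.

Next, sample each day between injection and analysis, staining for dying cells and microglial clusters. An unintended population may die mostly around the fifth or sixth day and look quiet by the seventh. Evidence for that schedule is thin, so let your series define it for your line.

Because some labeled cells survive, confirm losses by counting within fixed-width strips. Give each as 100 × ablated count / control count, against Cre-negative littermates given toxin. Choose your specificity controls from populations that lacked label at injection.

If an extra population is hit, ablate it alone, and separately reproduce your intended lesion without the driver, perhaps by electroporating the receptor. Credit a phenotype to your intended target when only the latter reproduces it.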